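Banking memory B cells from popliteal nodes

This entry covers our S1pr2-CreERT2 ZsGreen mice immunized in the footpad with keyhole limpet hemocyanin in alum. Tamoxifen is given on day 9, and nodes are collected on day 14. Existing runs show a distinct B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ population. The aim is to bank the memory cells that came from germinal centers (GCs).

Green memory arises continually from both GC cells and activated cells that skip GCs. The latter may contribute half, even with delayed tamoxifen.

1. Include Vav-tTA and Col1a1-tetO-H2B-mCherry alleles, because division history distinguishes the routes.
2. Administer doxycycline from day 6 to day 12, so divisions dilute mCherry.
3. Bank mCherry-low green memory cells, since GC descendants have divided extensively.
4. Omit isotype gates, which lose real descendants, and bait gates, which can enrich contaminants.
5. Confirm that GC cells are low and high memory cells are largely unswitched, because other labs' results differ.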